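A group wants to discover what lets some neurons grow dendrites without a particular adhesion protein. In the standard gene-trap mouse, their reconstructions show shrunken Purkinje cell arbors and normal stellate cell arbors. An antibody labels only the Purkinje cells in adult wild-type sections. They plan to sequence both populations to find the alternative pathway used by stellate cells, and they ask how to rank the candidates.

Any ranking assumes that stellate cells manage without the protein, so consider how the reconstructions arose. A trap usually preserves coding exons, and splicing past it leaves some fraction r of normal function. A cell needing fraction t looks normal whenever r exceeds t. Purkinje failure therefore cannot show that r is zero, and the alternative pathway may not exist.

First set r to zero with a germline deletion verified by western blot, and remeasure both populations at matched age and background. Recheck the negative staining with a tagged allele across development. Rank candidates only if stellate arbors remain normal.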